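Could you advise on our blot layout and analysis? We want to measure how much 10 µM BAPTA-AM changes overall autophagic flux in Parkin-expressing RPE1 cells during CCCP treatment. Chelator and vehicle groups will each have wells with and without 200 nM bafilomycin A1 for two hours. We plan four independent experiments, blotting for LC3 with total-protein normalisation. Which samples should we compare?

Many would object that LC3-II alone can't distinguish induction from blocked turnover, but your bafilomycin pairs cover that.

I also looked for a second process hiding inside the drug effect, as when an inhibitor of bacterial sulfide production raises the gas, probably by hitting sulfide-consuming enzymes too. This chelator dose misleads in mitophagy work because it can suppress general autophagy, and the resulting retention of mitochondria gets called specific. For that mistake, general autophagy has to be the overlooked contributor. In your experiment it is the subject, and any suppression is the answer you're seeking.

Keep 10 µM, and put each experiment's four samples on one gel. Subtract normalised LC3-II without bafilomycin from that with it, separately for chelator and vehicle. Then compare those two fluxes, paired by experiment, and report the mean difference with its confidence interval.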